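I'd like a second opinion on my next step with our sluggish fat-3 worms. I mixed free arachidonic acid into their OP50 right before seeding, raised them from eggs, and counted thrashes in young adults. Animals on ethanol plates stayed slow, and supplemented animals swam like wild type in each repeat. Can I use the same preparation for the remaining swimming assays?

Adding the free acid to the food is the usual choice, and its weakness is that it can give false negatives, presumably through poor uptake. An unchanged phenotype would therefore call for the methyl ester. Your animals recovered, however, so enough lipid is reaching them for this assay.

Keep your preparation and dose. Mix it in fresh at seeding, match the ethanol on control plates, and score animals of the same age blind. You can report that supplying arachidonic acid restores swimming, whether directly or through its products.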